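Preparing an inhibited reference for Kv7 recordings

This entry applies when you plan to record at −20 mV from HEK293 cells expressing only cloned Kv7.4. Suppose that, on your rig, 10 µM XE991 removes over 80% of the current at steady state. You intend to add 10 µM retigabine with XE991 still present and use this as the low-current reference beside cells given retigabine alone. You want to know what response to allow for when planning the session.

Use the standard doses and expect little current to return. Strong rescue is a concern with channels such as cloned Kv7.3/Kv7.5, where 10 µM XE991 leaves about half the current and retigabine pushes it above baseline. Your cells contain Kv7.4 alone, which barely recovers under these conditions. Experience with these drugs differs among labs, which makes a local check of block necessary, and deep block on your own rig meets that need.

1. Confirm that the dish comes from the Kv7.4 line. The expectation depends on the subunit, so it should not be carried over to cells that also express Kv7.5.

2. Record a stable baseline in vehicle at −20 mV. Each cell then supplies its own reference, and differences in expression will not be mistaken for drug effects.

3. Apply 10 µM XE991 and wait until the current is steady. Moving on early would mix developing block with the response to the opener.

4. Switch to a solution containing both drugs at 10 µM. Including XE991 in this reservoir keeps its concentration constant. Leave the voltage protocol unchanged so that the amplitudes remain comparable.

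5. Measure the final current and express it as a fraction of baseline. Expect it to stay near the blocked level, and confirm this on the trace as you go. A slight increase is compatible with retigabine acting on the small remainder and does not call for another target.

6. Record the cells given retigabine alone with matching timing and solvent. Their response shows that the opener stock is active, which makes its weak effect in the reference cells meaningful.

Book the session as planned, with XE991 plus retigabine as your low-current reference.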